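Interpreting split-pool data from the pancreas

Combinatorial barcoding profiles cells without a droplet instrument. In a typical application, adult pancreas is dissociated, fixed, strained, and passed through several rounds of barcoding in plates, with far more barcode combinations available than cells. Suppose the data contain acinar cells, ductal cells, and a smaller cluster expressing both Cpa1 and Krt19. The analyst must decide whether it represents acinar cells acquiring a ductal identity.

Acinar cells share tight junctions with the terminal duct cells that drain them. Any pair surviving digestion travels through every well together and receives one barcode. Abundant barcode combinations limit chance collisions but do nothing about attachment, which can bring estimated doublet rates in epithelia to about 30%, sorted or not.

The cluster must therefore be compared with an artificial pair. Working one sample at a time before integration, compute mean normalized expression for acinar cells and for ductal cells, and take their midpoint. Correlate the cluster's mean with all three profiles. A midpoint correlation of at least 0.99 that exceeds both others supports doublets, although this working threshold may need adjusting for the platform.

Require three further signs before removal: UMI and gene counts above both parents, an absence of distinguishing markers, and enrichment for DoubletFinder calls (expected rate 20%, pN = 0.25, pK chosen by sweep). Report anything removed as putative doublets.

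Acinar cells can really change identity, so preserve clusters with singlet-level counts or their own markers, including proliferation genes. Establish any proposed transition by locating both programs inside individual cells in tissue sections.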